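Is a silent ion channel necessarily broken? Frog egg cells injected with RNA for polycystin-2 give no detectable current after the standard few days, but do after a week, perhaps because the protein builds up slowly at the surface. A routine designed around prompt responses can hide a real capacity.

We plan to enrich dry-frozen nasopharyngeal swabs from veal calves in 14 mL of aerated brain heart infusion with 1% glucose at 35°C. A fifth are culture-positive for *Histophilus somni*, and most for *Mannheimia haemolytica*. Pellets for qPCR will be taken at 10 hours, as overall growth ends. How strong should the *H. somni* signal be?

Again, faster cases dictate when a less familiar one is measured, so any delay will read as a deficit.

- The 10-hour harvest matches the standard recording day.
- *M. haemolytica*, level by 8 hours, matches a promptly expressed channel.
- *H. somni* matches polycystin-2, and risks being written off.

Expect an understated signal, tentatively a third of its peak. *H. somni* can multiply here without the CO₂ and supplements that textbooks specify, but tops out near 14 hours. Confirm this by sampling 1 mL at zero and every two hours from 8 to at least 16. Graph each species with positives and negatives apart, because your many negatives could mask the rise, and harvest where the positives' curves are jointly highest.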